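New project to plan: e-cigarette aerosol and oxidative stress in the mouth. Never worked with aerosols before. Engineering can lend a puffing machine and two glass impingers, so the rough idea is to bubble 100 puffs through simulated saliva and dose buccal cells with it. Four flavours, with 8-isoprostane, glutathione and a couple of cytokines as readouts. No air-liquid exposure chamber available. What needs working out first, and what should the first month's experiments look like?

Your impinger plan is workable. First establish that you can make a reproducible extract and that the collection fluid alone doesn't shift your readouts. Even salt-only simulated saliva can raise IL-8 and IL-6 in oral epithelial monolayers while viability stays normal, and effects vary with the recipe. If yours is active at every useful percentage, collect into PBS or serum-free medium, avoiding pyruvate because it scavenges peroxide, and check that blank too.

Spend week one on the rig, in a fume hood. Fix the device, power, coil and nicotine strength, and use the standard regime of 55 mL over three seconds every 30 seconds. Start with the impingers in series on ice, with 10 to 20 mL in each, and check puff volume with everything connected. Keep tubing short and the tank topped up, because dry puffs produce excess aldehydes. Impingers miss many fine droplets, so protect the pump with a downstream filter.

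In week two, make three independent 100-puff batches. Weigh the tank before and after, and measure extract pH, osmolality and nicotine, ideally by HPLC. Aim for agreement within about 20%. Meanwhile, test saliva alone on the cells at 1, 2.5, 5, 10 and 20% against plain medium, measuring viability and every planned readout. Assay IL-8 neat, 1:5 and 1:25, as the blanks may read high.

In week three, run twofold dilutions of one flavour, starting at the highest saliva percentage that left your readouts within normal control variation and keeping that percentage constant. Include medium, air-puffed saliva, and unflavoured propylene glycol/glycerol aerosol with and without nicotine. Those solvents raise osmolality, so flavours must be judged against that base. Dose within an hour of collection, as reactive species decay, and choose concentrations leaving at least 80% viability.

Use week four to pilot the readouts, with reduced and oxidised glutathione at about 2 and 6 hours, and 8-isoprostane, IL-6 and IL-8 at 24. Tert-butyl hydroperoxide at 50 to 200 micromolar and IL-1-beta at 1 ng/mL are sensible positive controls, given in your chosen vehicle. Include cell-free extract to check assay interference. Isoprostane may be scarce, so use six-well plates and store samples at -80 °C with BHT.

Leave the four-flavour comparison for month two, with three independent runs and separate coils and tubing for each flavour, because flavourings carry over stubbornly.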